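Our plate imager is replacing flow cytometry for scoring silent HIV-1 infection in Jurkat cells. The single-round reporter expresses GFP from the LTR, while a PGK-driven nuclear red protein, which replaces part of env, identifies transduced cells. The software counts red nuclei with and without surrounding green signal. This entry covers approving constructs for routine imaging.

1. Use a version with the PGK cassette downstream of the second tat and rev coding exons, sacrificing Nef. The env site lies in their intron, where a cassette can deplete both proteins and make cells look latent on any instrument.
2. Image several doses and compare constructs at equal percentages of red cells, because the silent share shrinks as inoculum rises.
3. Transfect each construct alongside its parent and measure spliced tat/rev relative to gag by RT-qPCR. Placement effects vary between laboratories, so look for a deficit in ours before approving it.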